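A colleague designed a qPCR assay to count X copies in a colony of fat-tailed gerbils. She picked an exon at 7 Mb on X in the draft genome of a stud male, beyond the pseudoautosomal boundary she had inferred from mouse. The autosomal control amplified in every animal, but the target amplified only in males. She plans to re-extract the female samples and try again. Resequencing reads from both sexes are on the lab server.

Fresh extractions are unlikely to help, because the control worked. This exon may be Y sequence assembled into X, which can happen in a male genome even when no Y is listed.

She should plot autosome-normalised coverage for each sex along X, with zeros included. Blocks where females have less than about 30% of male coverage are Y candidates, to be confirmed with independent primers giving a male-only product. A higher percentage does not rule Y out. Her replacement target should come from a stretch where measured female coverage is double that of males.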